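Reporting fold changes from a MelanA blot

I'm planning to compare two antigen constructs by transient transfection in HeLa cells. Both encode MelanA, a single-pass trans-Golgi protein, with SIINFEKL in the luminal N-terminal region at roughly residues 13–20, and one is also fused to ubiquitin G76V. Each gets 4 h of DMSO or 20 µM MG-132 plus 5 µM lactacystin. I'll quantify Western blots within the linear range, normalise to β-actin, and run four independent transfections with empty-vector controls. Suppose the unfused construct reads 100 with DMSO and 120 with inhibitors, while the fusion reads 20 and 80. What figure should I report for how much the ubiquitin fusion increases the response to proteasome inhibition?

Let's start by giving each construct its own baseline. The unfused protein goes from 100 to 120, a 1.2-fold response, while the fusion goes from 20 to 80, a fourfold response. Because each is compared with itself, constant differences in expression or antibody recognition cancel. We then divide 4 by 1.2 and get about 3.3.

Could the low baseline mislead us? The value of 20 is our most sensitive number, since an unsubtracted background of 5 would turn the fourfold response into fivefold. But we are in the linear range and have empty-vector lanes to show background, so we have little reason to expect a large distortion. We should measure the same species throughout, because inhibitors can shift some protein into a polyubiquitinated smear. Missing that smear would most likely understate the fusion's accumulation.

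We might also wonder whether ubiquitin alters membrane insertion, since a folded domain on the N-terminus could hinder its passage into the lumen. That would matter for explaining why the fusion is unstable, but it wouldn't change how strongly its abundance responds to inhibitors.

So we report that the fusion increases the response to proteasome inhibition about 3.3-fold, giving the underlying 4.0-fold and 1.2-fold changes alongside. We calculate that ratio within each of the four transfections and present the geometric mean with a confidence interval from the log ratios. We label it as relative accumulation over four hours, since it isn't a ratio of degradation rates.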